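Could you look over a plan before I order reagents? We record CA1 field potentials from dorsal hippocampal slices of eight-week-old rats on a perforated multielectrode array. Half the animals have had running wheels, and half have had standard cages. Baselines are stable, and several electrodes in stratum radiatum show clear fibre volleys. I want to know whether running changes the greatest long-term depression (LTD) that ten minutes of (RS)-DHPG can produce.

Most people would perfuse 100 µM and compare the means. However, that gives only about half-maximal LTD, because the EC50 is near 120 µM dorsally and 70 µM ventrally. Runners could differ simply through greater drug sensitivity, with their ceiling unchanged.

If you can afford only one concentration, use 1 mM. Preferably, give separate slices from each group vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM.

Using the same electrodes throughout, collect input/output curves before treatment and 40 minutes into washout. Regress field EPSP slope on fibre volley amplitude, then calculate LTD (%) = 100 × (1 − gradient after / gradient before), averaging electrodes within each slice.

Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Compare maxima and EC50 values separately with extra sum-of-squares F tests.

These concentrations rest on limited evidence, so claim a ceiling only if 1 and 3 mM agree and the plateau is well constrained. At those doses, also confirm stable volleys and blockade by combined mGlu1 and mGlu5 antagonists.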